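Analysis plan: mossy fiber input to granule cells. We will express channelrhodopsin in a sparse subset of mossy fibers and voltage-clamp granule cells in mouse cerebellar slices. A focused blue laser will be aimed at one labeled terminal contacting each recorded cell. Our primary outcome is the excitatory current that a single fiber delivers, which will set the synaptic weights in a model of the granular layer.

Light energy will be chosen by comparing responses across energies. The conventional choice is to dim the light until failures are common and call the remaining events unitary. At mossy fiber to Golgi cell synapses in mouse slices, however, those events come late and are very roughly 40% of the size seen with stronger light, even with failures removed. Findings vary among laboratories, and granule cells may behave differently, so steps 2 and 3 test our own synapse.

1. With inhibition blocked, we will build a recruitment curve for every terminal, using a 9 µm spot and 100 µs pulses of 473 nm light at 1 Hz, with 80–100 trials per energy. The plateau is the range where successes stop growing and are tightly timed. Its energy will not be carried over between terminals.

2. At a few terminals, we will interleave no-light, near-threshold and plateau trials, 80–100 of each, without 4-aminopyridine. All will be scored in one 10–15 ms window.

3. If small, late events are more frequent near threshold than without light, we will count them as evoked and work on the plateau. If the rates are equal, we will treat them as background, narrow the window and recalculate the mean of successes.

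4. After collecting amplitudes, we will assess isolation by moving the spot in 2 µm steps, using 1 ms pulses in 15 µM 4-aminopyridine. Responses must disappear beyond about 7 µm from the best position. The drug comes last because it raises excitability and can change release. This scan cannot rule out a terminal directly above or below the target.

5. We will report success amplitude, latency and failure rate separately for each terminal.

Near-threshold amplitudes will enter the model only if they match plateau successes in size. Otherwise, the weights will come from the plateau.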